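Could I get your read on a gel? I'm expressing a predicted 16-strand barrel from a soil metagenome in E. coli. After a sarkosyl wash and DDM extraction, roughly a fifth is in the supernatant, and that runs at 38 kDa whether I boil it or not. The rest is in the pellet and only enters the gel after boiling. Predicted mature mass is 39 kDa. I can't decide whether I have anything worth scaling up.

You may well have, and it could be in the pellet. Material that only enters the gel after boiling is how a folded, SDS-resistant porin behaves when it is oligomeric or bound to peptidoglycan, and DDM often extracts these poorly. The sarkosyl wash itself can also sometimes leave a folded porin insoluble in the next detergent. Aggregated protein survives sarkosyl too and can look the same, so I'd spend a few days distinguishing them before scaling up.

The soluble fifth is ambiguous. A band at 38 kDa fits your predicted mass, but the missing heat shift could mean either unfolded protein or a barrel that SDS opens at room temperature. Rerun it unheated with about 0.1% SDS in the sample buffer on a cold gel. A faster monomer or a discrete oligomer that disappears on boiling would be good evidence of folding.

For the pellet, the quickest test is 6 M urea for an hour at room temperature, followed by a 100,000 g spin. Aggregates mostly dissolve, while membrane-embedded barrels stay down. Treat a fresh portion with lysozyme, then compare 1% LDAO and 3% octyl-POE, each with 5 mM EDTA and 0.5 M NaCl, for an hour at 37 °C. Many porins tolerate sarkosyl, but check yours by treating total membranes that have never seen it in the same way. Also try 5% Elugent overnight at 4 °C on both, and drop the wash if the untreated membranes release more. Run the extracts after ten minutes at 25, 55, 75 and 95 °C. A discrete high band that collapses to 38 kDa is what you hope to see. Remove the EDTA before any nickel column.

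If you are judging by Coomassie, confirm the identity with a tag blot or mass spectrometry and an empty-vector control. OmpF and OmpC run at almost this size and survive sarkosyl too.

I'd scale up whichever fraction gives a symmetrical size exclusion peak clear of the void, plus a heat shift or a beta-sheet CD spectrum. If all look misfolded, including the direct extracts, try weaker induction at 20 °C with a PelB or OmpA signal peptide. Failing that, express it without a signal peptide and refold from 8 M urea into LDAO.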